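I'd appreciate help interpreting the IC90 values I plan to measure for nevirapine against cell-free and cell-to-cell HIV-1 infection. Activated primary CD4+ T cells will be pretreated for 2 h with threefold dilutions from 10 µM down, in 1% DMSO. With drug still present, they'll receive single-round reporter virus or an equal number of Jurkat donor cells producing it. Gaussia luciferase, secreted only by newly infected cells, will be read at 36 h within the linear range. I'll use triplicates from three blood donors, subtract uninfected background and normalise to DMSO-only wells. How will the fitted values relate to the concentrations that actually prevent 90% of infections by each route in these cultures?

Luciferase here reports completed reverse transcription followed by reporter expression and secretion. Because donor cells cannot secrete it without a new infection, and the virus cannot spread further, the signal follows the step that nevirapine blocks.

If nevirapine had no antiviral effect, the curve could still fall if it made the cells sick. To mimic an IC90, however, toxicity would have to remove much of the cells' output at the relevant doses. Nevirapine typically inhibits susceptible virus at tens to hundreds of nanomolar, whereas cytotoxicity generally requires concentrations well above the 10 µM top dose. Any effect of 1% DMSO is shared by the normalising wells. Without antiviral activity, the curves should therefore stay near 100%. Nevirapine also acts after entry, so it should not appreciably reduce virus output from the donors.

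A second consideration is that cell contact can deliver several genomes to one target. Luciferase roughly counts expressed proviruses, so it could fall faster than the number of infected cells. A large gap would require many successful infections per target, which is unlikely to dominate in a single-round reporter assay in primary cells read within its linear range. Any extra drug needed to suppress infection events by that route belongs in the result.

The fitted IC90 values should therefore approximate the concentrations that prevent 90% of new infection events by each route, within ordinary fitting and donor variation, roughly twofold. They can be compared directly as nominal concentrations in this medium, and a clearly higher co-culture value would indicate reduced sensitivity under these conditions.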